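Bright cytometer events from Cht3-deficient yeast look like cells with extra signal, but that reading is too quick. In rich broth the cells fail to separate, and each event sums several. On poor Winge agar they part, for unknown reasons. I note that unresolved groups masquerade as fewer, bigger individuals.

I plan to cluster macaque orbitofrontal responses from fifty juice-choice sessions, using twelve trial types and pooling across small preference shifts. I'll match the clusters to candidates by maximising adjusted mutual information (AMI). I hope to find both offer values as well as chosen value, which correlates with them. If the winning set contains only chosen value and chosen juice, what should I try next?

I'd be trusting each group to contain one kind of thing, although close neighbours can be swallowed without trace. A large chosen-value cluster could be my bright event, with offer-value responses inside. Correlation and preference shifts probably merge such clusters, so I might wrongly declare offer values absent.

Changing growth conditions has no counterpart for data already recorded. Instead I'll treat the AMI peak as conservative and settle the number independently. I'll run regression, adding variables while each explains at least another 5% of responses. If that supports four, I'll inspect AMI's best four-variable subset, even though it scores lower, and see whether both offer values recur across pools.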